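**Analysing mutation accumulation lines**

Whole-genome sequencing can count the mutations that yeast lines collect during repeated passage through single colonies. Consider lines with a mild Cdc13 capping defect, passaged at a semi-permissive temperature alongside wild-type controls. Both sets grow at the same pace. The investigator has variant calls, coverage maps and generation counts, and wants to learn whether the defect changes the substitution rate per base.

Sort the genome by distance to the nearest telomere before calculating rates. A single average dilutes a regional effect, and setting aside only the last few kilobases leaves affected DNA in the baseline.

The reason is that vigorous growth places little limit on how far resection travels in occasional cells. These cells can expose more than 70 kb of single-stranded DNA, accumulate damage in it, and recover. As a starting estimate, mutation rises about fourfold at 50 kb and twofold around 70 kb, returning to background near 90 kb.

Use bins of 0–40, 40–60, 60–90 and over 90 kb. In each, divide the substitution count by the product of callable bases and generations, summed over lines. Report the ratio of mutant to wild type with a 95% confidence interval. Sparse bins may require more lines, since a handful of mutations cannot exclude a severalfold change.

The expected gradient has narrow support, from one allele and one arm. Estimate it afresh from the bins, or from CAN1 reporters at several distances if sequencing yields too few events.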